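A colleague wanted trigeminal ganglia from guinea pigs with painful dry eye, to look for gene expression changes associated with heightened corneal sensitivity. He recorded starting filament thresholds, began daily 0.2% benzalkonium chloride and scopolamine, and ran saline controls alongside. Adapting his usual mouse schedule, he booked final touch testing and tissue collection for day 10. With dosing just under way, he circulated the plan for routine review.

Review: The collection date should move to about day 21, with both agents given until then. At day 10, this regimen typically produces epithelial defects, edema, sometimes ulcers, and a cornea that scarcely responds to touch. Tissue labeled "hypersensitive" would come from numb animals and could largely reflect acute injury.

It would be equally mistaken to relabel those samples as permanent denervation. Sensitivity rebounds beyond normal by the end of the third week, even as exposure continues.

Before collecting, he should verify that swelling and ulceration have mostly gone, staining and reduced tearing remain, and blinks occur at longer filament lengths than in the saline animals. Any animal falling short needs a welfare review and a later retest. Veterinary oversight and humane endpoints must cover the ulcer period.

Support for this calendar is narrow, coming from male albino guinea pigs in one laboratory, and it concerns touch responses rather than gene expression. Serial slit-lamp and filament checks will show whether his own animals have reached the state he intends to sample.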